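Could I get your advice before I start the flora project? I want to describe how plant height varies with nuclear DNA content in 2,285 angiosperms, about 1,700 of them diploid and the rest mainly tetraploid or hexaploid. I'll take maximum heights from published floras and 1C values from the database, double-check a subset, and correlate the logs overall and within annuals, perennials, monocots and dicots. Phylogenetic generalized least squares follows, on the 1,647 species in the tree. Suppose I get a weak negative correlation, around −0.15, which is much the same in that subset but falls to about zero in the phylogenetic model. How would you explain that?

I'd explain it by shared ancestry. Some lineages, including many tree families, are tall with small genomes, while others, such as bulbous monocots, are short with large ones. Ordinary correlation counts their members as independent evidence, and the phylogenetic model doesn't. Since your subset also gives −0.15, dropping species isn't responsible.

Could polyploids be distorting things, given that 1C combines chromosome set size and number? That would matter if you were asking about the size of one set, but you're asking about total DNA content, which 1C captures, and three quarters of your species are diploid anyway. I'd report a weak association, covering about 2% of the variance, with little sign that the two traits evolve together.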